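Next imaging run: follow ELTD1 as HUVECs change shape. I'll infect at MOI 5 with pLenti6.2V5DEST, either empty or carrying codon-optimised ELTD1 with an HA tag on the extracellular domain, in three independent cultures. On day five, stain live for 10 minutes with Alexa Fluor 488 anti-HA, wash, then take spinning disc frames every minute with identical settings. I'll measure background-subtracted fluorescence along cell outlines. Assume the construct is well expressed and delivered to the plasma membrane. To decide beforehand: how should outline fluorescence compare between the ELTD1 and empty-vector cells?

Antibody applied to live, intact cells can reach the extracellular HA tag, and ten minutes should label mainly the surface pool. Empty-vector cells have no HA, so they should show only autofluorescence and slight nonspecific binding. Could the tag alter ELTD1 processing or behaviour? To erase this difference, it would have to keep the receptor off the surface or cause nearly all of the tagged portion to be lost. Good expression and membrane delivery are given, and subtler changes in glycosylation or signalling would still leave the epitope available. Outline fluorescence should therefore be clearly higher in ELTD1 cells in all three cultures, varying with expression, while empty-vector outlines stay near background.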